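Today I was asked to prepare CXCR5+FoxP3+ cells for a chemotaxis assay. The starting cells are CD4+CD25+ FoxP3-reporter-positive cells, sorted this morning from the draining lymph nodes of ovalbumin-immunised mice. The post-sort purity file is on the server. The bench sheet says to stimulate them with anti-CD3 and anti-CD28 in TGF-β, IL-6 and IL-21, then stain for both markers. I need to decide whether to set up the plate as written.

My one question is whether FoxP3 will survive those cytokines. IL-6 and IL-21 erode it when it has been induced in culture. With naive starting cells, I would therefore use only TGF-β, anti-IFN-γ and anti-IL-4 for 3.5 days, leaving their own IL-2 undisturbed.

These cells, however, were already Tregs inside an immunised mouse. Such cells keep FoxP3 and acquire CXCR5 when given IL-6 and IL-21 alongside TGF-β, so the concern does not apply. I will follow the bench sheet and do the usual CXCR5 and intracellular FoxP3 stain at harvest.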